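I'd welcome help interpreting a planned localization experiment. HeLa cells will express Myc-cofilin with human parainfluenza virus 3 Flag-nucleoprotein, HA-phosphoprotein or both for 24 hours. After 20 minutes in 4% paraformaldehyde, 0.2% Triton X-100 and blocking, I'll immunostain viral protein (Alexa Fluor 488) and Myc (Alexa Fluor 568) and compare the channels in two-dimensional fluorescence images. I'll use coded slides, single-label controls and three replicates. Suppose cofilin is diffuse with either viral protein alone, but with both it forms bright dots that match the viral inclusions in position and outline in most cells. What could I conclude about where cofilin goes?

Two-dimensional colocalization works best in thin, adherent cells containing distinct structures large enough to resolve. Spread HeLa cells with inclusions roughly a micrometre or more across largely meet those conditions. They are still several micrometres thick near the nucleus, so unrelated objects could overlap in projection. However, diffuse cofilin above or below an inclusion would not produce a bright dot, and separate cofilin structures would have to copy the inclusions' positions and outlines in most cells. Chance overlap cannot reasonably explain that.

Fixation and permeabilization also assume that proteins are held where they were in life. That is less assured for liquid-like inclusions and a small soluble protein, since extraction could exaggerate contrast. Here, though, crosslinking precedes detergent, and cofilin stays diffuse with either viral protein alone, so wholesale creation of the pattern is unlikely. The single-label controls address bleed-through from bright inclusions.

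The supported conclusion is that Myc-cofilin is recruited to the inclusions formed when nucleoprotein and phosphoprotein are expressed together, and that neither protein alone visibly redistributes it. Optical sections could help distinguish the inclusion surface from its interior, but are not needed for that conclusion. Direct binding and the behaviour of endogenous cofilin during infection remain separate questions.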